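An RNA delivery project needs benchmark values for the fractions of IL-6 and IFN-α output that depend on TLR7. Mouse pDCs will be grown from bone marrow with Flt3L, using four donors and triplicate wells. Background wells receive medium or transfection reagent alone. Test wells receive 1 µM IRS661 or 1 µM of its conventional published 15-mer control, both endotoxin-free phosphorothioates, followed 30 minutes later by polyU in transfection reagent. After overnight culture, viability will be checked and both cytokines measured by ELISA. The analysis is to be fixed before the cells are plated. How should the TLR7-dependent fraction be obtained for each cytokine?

At 1 µM, a phosphorothioate 15-mer amounts to about 5 µg/ml, and IRS661 to somewhat more. If your polyU is around 1 to 10 µg/ml, each test well holds a comparable or larger mass of sticky polyanion, added with a half-hour head start. That matters because phosphorothioates can compete for cationic transfection reagent, disturb RNA delivery and dampen TLR7 signalling without a recognized inhibitory motif. Being the conventional control doesn't make the 15-mer inert against polyU.

The obvious calculation is one minus the ratio of IRS661 to control output, after background subtraction. But every stimulated well contains an oligo, so you never measure the uninhibited response. Suppose that response is 100 units, the control leaves 20 and IRS661 leaves 10. You would report 50% dependence where output had actually fallen by 90%. If both approach background, the ratio becomes noise. IFN-α and IL-6 can respond differently to a weakened stimulus, so this could also create an apparent difference in their dependence.

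Endotoxin-free oligos remove one source of spurious IL-6, the viability check covers killing, and reagent-only wells cover stimulation by the carrier. None reveals suppression by the control, and four donors would simply reproduce the bias.

Adding polyU without oligo restores the denominator. However, if both oligos suppress, you still couldn't tell how much of IRS661's effect came from blocking TLR7 and how much from reducing delivery to every RNA sensor. For benchmark values, you need a comparison that avoids that ambiguity.

Before plating, I would therefore add oligo-free polyU wells and matched Flt3L cultures from Tlr7-deficient mice, with their own backgrounds. For each cytokine, average the triplicates and subtract the reagent-only value within each donor. Then calculate the TLR7-dependent fraction as one minus the mean knockout response divided by the mean wild-type response, both without oligo, taking uncertainty from variation among mice. Report the IRS661 and control results separately as percentage inhibition of the oligo-free response.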